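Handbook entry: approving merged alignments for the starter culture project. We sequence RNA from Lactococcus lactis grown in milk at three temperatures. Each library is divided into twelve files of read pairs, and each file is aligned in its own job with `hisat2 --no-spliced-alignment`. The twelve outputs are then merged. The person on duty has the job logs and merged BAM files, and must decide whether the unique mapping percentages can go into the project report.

Dividing a library matters when HISAT2 is learning splice sites from earlier reads. Each job then learns fewer junctions and apparently misses alternative placements, so some multimapped reads are reported as unique. Our command turns spliced alignment off. No job uses learned junctions, so the ordinary checks are enough.

1. Confirm that all twelve jobs finished with the same index and options, because a merge can succeed even when a file has been left out.
2. Count primary records with `samtools view -c -F 2304`. With unaligned reads retained, the answer should be twice the number of input pairs. A different total points to lost or repeated input.
3. Add up the pairs that aligned concordantly exactly once, divide by all input pairs, and multiply by 100. Summing the counts gives files of unequal size their proper weight.
4. Compare this percentage across libraries, since an outlier may contain leftover ribosomal RNA or contamination.
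5. Enter the percentages in the report and proceed to gene counting. Junction learning gives no reason to realign these libraries whole.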